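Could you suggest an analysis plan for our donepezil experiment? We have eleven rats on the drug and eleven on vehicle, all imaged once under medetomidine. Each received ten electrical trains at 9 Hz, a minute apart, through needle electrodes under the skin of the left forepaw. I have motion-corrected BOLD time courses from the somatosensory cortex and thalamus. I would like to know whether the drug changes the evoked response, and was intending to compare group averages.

Group averages suit your design. They become misleading when high-frequency trains are delivered directly to hippocampal pathways, where some rats develop afterdischarges and respond differently for the remaining trains. Such sessions need sorting by their first hippocampal response. Your electrodes are in the forepaw, and ordinary sensory stimulation does not provoke those afterdischarges, so keep each group whole.

Start with routine quality control of residual motion and physiological records, deciding any exclusions before unblinding. Turn each response into percent change, 100 × (signal / baseline − 1), using the 12 seconds leading up to that train.

Next, plot amplitude across trains to check for habituation, and choose one stable range for all rats. Average over it so that each animal contributes a single amplitude and time to peak per region.

Then test donepezil against vehicle with a two-sample test, adjusting for multiple comparisons, and show individual values alongside confidence intervals. Because cholinergic drugs can affect blood vessels as well as neurons, describe any difference as a change in the BOLD response.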